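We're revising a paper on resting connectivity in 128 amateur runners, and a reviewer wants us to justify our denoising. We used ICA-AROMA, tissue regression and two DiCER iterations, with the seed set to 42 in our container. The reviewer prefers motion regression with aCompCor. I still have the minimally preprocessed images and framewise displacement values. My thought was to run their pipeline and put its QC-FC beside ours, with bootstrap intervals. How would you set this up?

Spend most of your effort rerunning your own pipeline. Seed 42 gives one arbitrary set of ICA decompositions, and DiCER compounds their peculiarities. With a cohort like yours, other seeds could shift signed mean QC-FC by something like a tenth, possibly across zero. Bootstrapping your existing output cannot show that.

Keeping the images, atlas and settings unchanged, launch AROMA with ten recorded seeds. Clear the cache and make sure the components really change. Recompute tissue signals, DiCER, filtering and connectivity for each, keeping the ten sets apart. The reviewer's pipeline is deterministic, so run it once.

Score every set by signed mean and median absolute QC-FC, and check distance dependence and preserved signal. Give the reviewer the mean, lowest and highest values. Add seeds until the standard deviation divided by the square root of the run count is small against the gap between pipelines.

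Should aCompCor fall within your range, explain that the ordering varies by run. Then apply your bootstrap, paired by participant, to the run-averaged difference.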